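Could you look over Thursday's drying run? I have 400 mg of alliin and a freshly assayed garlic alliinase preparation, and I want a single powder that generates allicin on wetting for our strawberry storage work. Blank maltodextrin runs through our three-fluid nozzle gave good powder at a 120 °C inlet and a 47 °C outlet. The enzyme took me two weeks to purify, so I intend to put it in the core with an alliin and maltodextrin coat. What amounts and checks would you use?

A spray droplet stays wet for about a second, which is long enough for alliinase to start consuming alliin. That threatens your yield more than your mild temperatures do, so put alliin in the inner channel and your enzyme in the outer.

With the layout you propose, expect to give up at least a fifth of the allicin. Alliin probably diffuses inward to enzyme in the part that dries last, whereas enzyme fed outside is soon immobilized in the crust. This explanation has not been observed directly.

Make two 50 mL feeds, each containing 1.5 g of maltodextrin. Add 60 mg of alliin to the inner feed and 6 mg of enzyme to the outer, adjusting for its activity. Pump each at 2.5 mL/min at your existing temperatures.

Measure allicin an hour after dissolving the powder. It should match an equivalent blend of separately dried enzyme and alliin. If it falls short and fresh enzyme restores nothing, substrate is already gone, so check the tubing and moisture exposure. Store everything sealed over desiccant.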